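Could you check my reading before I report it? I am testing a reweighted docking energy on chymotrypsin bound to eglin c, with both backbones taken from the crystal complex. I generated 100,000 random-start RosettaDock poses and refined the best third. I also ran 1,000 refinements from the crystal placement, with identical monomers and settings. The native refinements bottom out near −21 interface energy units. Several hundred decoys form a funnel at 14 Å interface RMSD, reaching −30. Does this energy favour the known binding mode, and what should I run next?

Most people would overlay the two sets on a plot of interface energy against interface RMSD and see which basin is lowest. Here that is enough, and the energy fails on this complex.

Random-start docking misleads when the native appears to win. Short searches stay near their starting placements, so deeper competitors can go unvisited while the native is handed its own funnel. An apparent win therefore calls for replica exchange before refinement. Your search, however, has already reached a well-populated basin about nine units below the native. Finding further basins could not remove that one. Because you used the bound backbones, clashes from an unbound conformation are not the explanation either.

Go ahead as follows.

1. Calculate interface energy for both sets as the complex minus the separated partners.
2. Make the overlay and record this target as a failure.
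3. Compare the individual energy terms in the two basins to see what rewards the wrong interface.
4. Keep those decoys for checking your next revision.

You need no further sampling to support this verdict.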